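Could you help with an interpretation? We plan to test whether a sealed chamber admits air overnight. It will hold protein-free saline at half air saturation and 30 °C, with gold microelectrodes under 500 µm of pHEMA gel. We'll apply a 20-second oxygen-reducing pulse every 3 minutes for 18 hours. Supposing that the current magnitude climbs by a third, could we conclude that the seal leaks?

Your conclusion assumes that a sensor is unchanged after being made to run a reaction 360 times. When taking a measurement acts on the instrument, tiny aftereffects can add up to a smooth trend, easily credited to the sample. A pause that restores the sample may do nothing to restore the instrument.

Platinum oxygen microelectrodes under thick pHEMA have this problem. Their current magnitude can rise by about two thirds in a day when pulsed every 2 minutes, but by only a few percent when pulsed hourly. Reactive intermediates may modify the gel, although that is unproven. For gold I can only suspect the same behaviour, but platinum's rough rate of 0.1% per pulse would account for your entire rise. You could end up rejecting a sound seal.

To find out, hold two separate groups of at least three sensors in air-saturated saline at 30 °C for the full 18 hours. Pulse one group every 3 minutes and the other hourly. If pulsing is responsible, the first should climb much further although oxygen is constant. Divide each group's percentage gain by its pulse count, and if the two values agree, use that figure to cap the pulses in the leak test. Hourly readings are a sensible start. Also take air-saturated readings before and after the chamber run, and blame the seal only if the rise clearly exceeds any gain between them.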